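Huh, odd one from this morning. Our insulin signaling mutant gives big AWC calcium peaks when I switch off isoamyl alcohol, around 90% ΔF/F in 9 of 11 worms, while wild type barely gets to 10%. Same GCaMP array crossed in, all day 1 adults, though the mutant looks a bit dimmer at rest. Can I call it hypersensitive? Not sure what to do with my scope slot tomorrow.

Not yet, because the odd result is your wild type. A 90% rise on isoamyl alcohol removal is ordinary for food-deprived AWC, whereas wild type straight from food can stay flat. If you imaged off the lawn, my first bet is that your mutant acts starved even when fed. This feeding effect varies between labs, so check it on your rig.

If the genotypes ran separately, also suspect odor delivery or handling. Check switching with dye, make fresh odor, and match time off food. Next, the brighter wild type may have high resting calcium or excess GCaMP, leaving little room to rise, or may simply be saturating the camera. Its stock could also have drifted since the cross.

Today, check for clipped pixels and plot raw, background-subtracted traces. Healthy AWC usually dims in odor and overshoots on removal. Similar raw peaks from different starting levels would suggest that baseline explains your ΔF/F gap.

Tomorrow, start with wild type, fed versus 30 and 60 minutes on a food-free plate, using fresh 1:10,000 odor at today's pulse length and recording from 10 seconds before removal. If deprived worms respond, alternate genotypes, fed and deprived, at identical settings, building toward ten per group. Otherwise, try longer off food and five minutes of odor. If wild type stays flat while mutants respond in the same chip, thaw a fresh stock or recover wild-type array carriers by outcrossing the mutant.

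Once the control works, compare tenfold dilutions from 1:1,000 to 1:10,000,000 in equally deprived worms. A mutant curve shifted toward lower concentrations would justify calling it hypersensitive. A gap only in fed worms suggests lost feeding-state control.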